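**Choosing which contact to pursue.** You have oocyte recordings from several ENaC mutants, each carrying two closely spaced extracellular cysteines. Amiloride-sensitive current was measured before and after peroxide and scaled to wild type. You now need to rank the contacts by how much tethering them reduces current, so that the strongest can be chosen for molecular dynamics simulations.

Check each pair's single mutants before ranking. Peroxide can cause strong, DTT-resistant inhibition through one free cysteine, pushing an unimportant contact to the top. Treat fresh wild-type, single-mutant and double-mutant cells with 1 µM copper sulfate for about 40 seconds, which can link pairs while sparing controls. Confirm persistence after washing and reversal by 10 mM DTT. Using the reagent with the steadiest controls, rank by 1 − (R_double × R_wildtype)/(R_single1 × R_single2), where R is the fraction of current remaining. Scores also reflect how completely each pair links. Copper's advantage is known from one pair, so verify it at every site.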